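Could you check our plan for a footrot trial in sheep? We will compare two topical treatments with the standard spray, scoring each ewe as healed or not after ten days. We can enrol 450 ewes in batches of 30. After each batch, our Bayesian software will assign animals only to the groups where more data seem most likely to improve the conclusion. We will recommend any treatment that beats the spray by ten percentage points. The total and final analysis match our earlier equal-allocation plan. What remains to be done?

Recheck the false positive rate, because it can now exceed your target. A group may close after a lucky start and still be recommended, with its estimate never corrected. That explanation is likely but untested, so measure the effect by simulation.

First confirm that a single-stage trial of 450 ewes has adequate power and some type I error to spare. Then give all three groups the spray's healing rate and simulate your software's dropping rule, keeping the total fixed. Count the trials that recommend either new treatment.

The key adjustment is the timing of the first look. Try 30 ewes, then 60, then 90, continuing until that familywise error meets your target. Next, check power with a worthwhile treatment effect.

Only then consider stopping early. In both scenarios, save each stage's best decision and the expected gain in the probability of deciding correctly. Replay the trials over a grid of thresholds, stopping when the gain is at most the threshold. Take the largest that meets both error targets, and validate it on 5,000 fresh trials per scenario.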